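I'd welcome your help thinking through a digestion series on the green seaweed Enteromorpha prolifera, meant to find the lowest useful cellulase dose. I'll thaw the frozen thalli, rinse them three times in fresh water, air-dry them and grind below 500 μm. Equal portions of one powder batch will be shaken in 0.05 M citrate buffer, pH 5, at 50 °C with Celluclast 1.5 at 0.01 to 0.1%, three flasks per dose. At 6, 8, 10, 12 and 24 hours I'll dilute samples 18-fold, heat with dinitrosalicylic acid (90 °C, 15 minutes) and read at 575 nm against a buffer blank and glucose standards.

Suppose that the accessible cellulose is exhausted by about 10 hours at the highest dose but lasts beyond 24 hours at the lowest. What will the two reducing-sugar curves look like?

The buffer does more than hold the pH, because citrate binds calcium and helps warm water extract ulvan from the ground walls. Could that pass for cellulase activity? Dinitrosalicylic acid responds to reducing ends, of which long polysaccharides have very few, and pH 5 at 50 °C is too mild to hydrolyse them appreciably. Freezing, thawing and rinsing should also have removed much of the free sugar. What remains will dissolve early and add a similar small offset at every dose. The buffer blank will not subtract it, but it would have to keep growing at a rate comparable to digestion to distort the curves, which is unlikely.

The enzyme preparation has its own effect on the reading. Celluclast is relatively poor in β-glucosidase, so some product remains as cellobiose, which gives less colour than the two glucose molecules it can become. Slow conversion could produce some upward drift after the cellulose has gone, but much less than the initial rise.

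Rinsing and air-drying do not sterilise the powder, so microbes could consume the sugar. However, 50 °C and pH 5 suppress most of a seaweed's flora. Thermotolerant spores would need to germinate and multiply to a dense population to remove much, which is more of a threat over several days than within 24 hours. A lower final reading accompanied by falling pH would point to this.

The highest dose should therefore rise quickly, with much of the rise complete before the first sample at 6 hours, and level off at about 10 hours, staying roughly flat or creeping up slightly to 24 hours. The lowest dose should lie below it and still be climbing at 24 hours, narrowing the gap without reaching the plateau. The lowest useful dose is the smallest that approaches that plateau within an acceptable time.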